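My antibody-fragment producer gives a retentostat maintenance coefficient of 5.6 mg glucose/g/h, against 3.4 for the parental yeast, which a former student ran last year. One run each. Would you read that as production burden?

Not yet. Burden is plausible, but with one run each, a year and an operator apart, you can't separate a 65% increase from differences between runs.

I'd first put both raw datasets through the same calculation, with the same maximum yield and time window. Check viability especially, because counting dead cells as active biomass lowers apparent maintenance. Then compare measured feed glucose, flow, dry weight method and temperature. Look for biomass lost through sampling, foam or a leaking filter, which inflates the estimate. Plating some filtrate quickly reveals a leak.

Also compare how long each culture spent in chemostat before retention. In Pichia, several extra days in a slow chemostat can raise subsequent maintenance enough to explain a gap like yours, though this is uncertain for other strains and yeasts.

Next, see whether the product could account for the gap. An extra 2.2 mg glucose/g/h would support very roughly 1 mg protein/g/h. If you secrete far less, direct synthesis can't explain it, although folding stress or degradation of the fragment still could.

If the gap survives, run both strains side by side on one medium batch, ideally three times each, swapping vessels and matching chemostat duration. An empty-vector strain is the best control. Freeze pellets to check unfolded protein response markers such as KAR2 and HAC1 splicing.

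If you can afford only one more run, repeat the parent yourself on your producer's schedule. A value near 5.6 points to a difference in method, while one near 3.4 makes burden worth pursuing.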